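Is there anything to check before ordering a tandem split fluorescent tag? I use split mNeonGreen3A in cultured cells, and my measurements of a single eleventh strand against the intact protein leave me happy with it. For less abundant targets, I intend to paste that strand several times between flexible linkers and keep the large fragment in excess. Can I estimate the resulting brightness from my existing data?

Multiplying your single-tag signal by the copy number would badly overestimate it. With this strand, a fourfold repeat is scarcely brighter than the original, even with linkers and abundant partner. The suspected reason is a hydrophobic cluster between repeats that keeps them from completing barrels. That cluster is predicted and has not been directly observed.

The important step is to edit each unit. Delete residues 14–16, an aspartate and two methionines. They contribute little to folding, and the methionines take part in the predicted cluster. Cap the shortened unit with one aspartate or two to encourage repulsion, and also test each design with an F12Y substitution. Your linkers can stay.

Not every edit will help, so screen these in tandem form alongside the unedited tandem. Attach them all to something folded, such as H2B, since free arrays are dim. Among cells expressing the large fragment's marker, take the median of split signal divided by a reference encoded on the tag's transcript. Benchmark that against intact protein, then check your favorite for spectral shifts and clumping at high expression.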